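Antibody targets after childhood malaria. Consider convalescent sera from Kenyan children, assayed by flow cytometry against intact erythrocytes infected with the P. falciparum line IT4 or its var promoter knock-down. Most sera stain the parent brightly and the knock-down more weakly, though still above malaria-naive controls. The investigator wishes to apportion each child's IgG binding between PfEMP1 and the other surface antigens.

Silencing var expression does not guarantee a surface free of PfEMP1. Perhaps half of the weaker staining reflects residual protein, so crediting all of it to other antigens roughly doubles their importance.

A sounder reference is a matched SBP1 knockout, in which PfEMP1 fails to reach the surface, or a lightly digested knock-down. To prepare the latter, expose intact cells to 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, add inhibitor and wash. Concentration is critical, because RIFINs reportedly tolerate this treatment but are lost at 1 mg/mL.

Stain digested and mock-treated cells of both lines with serum at 1:10, and subtract uninfected-cell and naive-serum backgrounds. If P is the mock parental signal and T the reference signal, PfEMP1 accounts for **(P − T)/P**, and all other targets together account for **T/P**.

Residual PfEMP1 has been inferred only indirectly. Check that both lines settle at a similar floor over 0, 5 and 10 µg/mL, and that RIFIN and STEVOR remain intact on a blot. Trypsin-resistant PfEMP1 variants require the knockout.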